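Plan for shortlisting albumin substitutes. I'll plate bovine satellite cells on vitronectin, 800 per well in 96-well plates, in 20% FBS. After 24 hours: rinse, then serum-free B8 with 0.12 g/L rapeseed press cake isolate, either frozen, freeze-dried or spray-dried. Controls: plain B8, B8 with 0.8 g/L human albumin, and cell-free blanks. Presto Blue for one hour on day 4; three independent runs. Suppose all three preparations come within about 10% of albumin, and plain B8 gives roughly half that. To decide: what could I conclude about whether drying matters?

I first ask whether Presto Blue treats these media equally. Proteins can bind the dye and alter its fluorescence, and plant extracts can reduce it, while blank subtraction only corrects additive background. That could shift the comparison with 0.8 g/L albumin somewhat. The drying comparison, though, uses the same isolate at the same low concentration, so this error should largely cancel. To hide real damage, drying would have to raise the signal per cell by just enough to offset lost growth, which seems unlikely. Residual serum and vitronectin are also shared with plain B8, so they cannot explain the doubling.

Next I wonder whether 0.12 g/L means the same thing for a frozen solution and two powders. Residual moisture would typically change the dose by only several percent, too little to matter here, provided all three are dosed on the same protein or solids basis. Any solubility lost on drying is part of the effect being tested.

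Could a ceiling make them look alike? Starting from 800 cells, three or four doublings give roughly 6,000 to 13,000 per well, which is unlikely to exhaust the dye in an hour and is generally short of full confluence. Plain B8 at half the signal shows that a loss of activity would register. The growth response could still be near its dose plateau, hiding a partial loss of potency, but that would not change whether each preparation works at the intended dose.

I would conclude that neither freeze-drying nor spray-drying makes a substantial difference to short-term growth support at 0.12 g/L, as judged by metabolic signal. All three roughly double plain B8 and perform about like albumin, so I would shortlist them and choose on cost and handling, which probably favours spray-drying. I wouldn't rank differences within that 10% or claim equal potency at lower doses.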